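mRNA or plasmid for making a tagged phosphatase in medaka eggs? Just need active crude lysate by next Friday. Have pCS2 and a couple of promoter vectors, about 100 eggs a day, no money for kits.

Use plasmid. Capped mRNA needs polymerase and cap analog that you would have to buy, while plasmid costs almost nothing and gives useful expression within a day. Choose medaka ef1aA if it is among your vectors, with b-actin next. Otherwise, use pCS2, whose CMV promoter works in fish. If the tagged gene is already in one of them, start with that, as cloning is your biggest risk to Friday.

- Prepare the DNA by alkaline lysis with RNase, then phenol-chloroform extraction and ethanol precipitation. Wash well, because dirty DNA kills embryos.
- Inject at 10 ng/µl at the one-cell stage, with phenol red. Add a little GFP plasmid if your tag isn't fluorescent.
- With ef1aA, put 2 to 4 nl into the yolk. Fewer eggs survive, but you can get about three times the activity, since the lysate also captures protein made outside the embryo. That applies to a Ds vector with 100 ng/µl Ac transposase mRNA, so borrow some if you can. The gain is uncertain without them. With other promoters, start with about 1 nl into the cytoplasm.
- Use the first day's eggs to compare vectors at both sites by lysate activity. Harvest at 24 hours at 28°C, as activity tends to fall afterward. Pool the brightest healthy eggs, counting yolk fluorescence, 20 to 50 per sample.
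- Crush them, yolk included, on ice in about 50 µl per 40 eggs of 50 mM Tris pH 7.5, 150 mM NaCl, 0.1% Triton and EDTA-free protease inhibitors. Check that every chorion has burst, spin for ten minutes in the cold, and take the layer beneath the oil.
- Leave out phosphate and phosphatase inhibitors. Add 1 mM DTT for a tyrosine phosphatase, or the required metal for a metal-dependent enzyme.

Eggs have their own phosphatases, so assay uninjected lysate alongside and confirm expression by the tag. If background swamps the activity, pull the enzyme down and assay it on the beads. Aim for a pilot by Monday or Tuesday, leaving time to repeat, and assay fresh lysate until you know it survives freezing.

mRNA is better if you can borrow SP6 reagents and the phosphatase kills embryos early, since you can harvest within hours. In that case, transcribe NotI-cut pCS2, inject about 100 ng/µl, and collect after six to eight hours.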